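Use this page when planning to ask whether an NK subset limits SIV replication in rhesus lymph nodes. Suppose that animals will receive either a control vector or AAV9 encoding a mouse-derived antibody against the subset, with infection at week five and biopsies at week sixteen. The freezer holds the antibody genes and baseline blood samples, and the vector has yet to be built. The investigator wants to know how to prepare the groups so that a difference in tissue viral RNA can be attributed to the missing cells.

Tissue viral RNA reflects everything done to an animal, including any drugs given to protect antibody expression. Routine immunosuppression would cloud this comparison, and mouse variable domains do not always require it.

1. Join the unaltered variable domains to C9-tagged rhesus IgG1 with M428L/N434S, and include three miR-142 target sites. This format can sustain depletion for months without drugs, whereas grafting takes time and guarantees nothing.
2. Choose AAV9-seronegative animals whose target allotypes all bind, so that neither delivery nor recognition is blocked.
3. Inject two or three intramuscularly with 3 × 10^12 genome copies/kg, and infect at week five. Matching infection matters, since SIV might contribute to tolerance.
4. Follow serum antibody, anti-drug antibodies (ADA), target counts and tag staining through week 13. Staining distinguishes coated cells from lost ones.
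5. Try another clone, grafting or immunosuppression if antibody collapses while ADA rises. A passing ADA rise alone is insufficient reason.
6. If antibody levels off and targets remain absent, run both groups drug-free, counting residual targets in the biopsies alongside viral RNA.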